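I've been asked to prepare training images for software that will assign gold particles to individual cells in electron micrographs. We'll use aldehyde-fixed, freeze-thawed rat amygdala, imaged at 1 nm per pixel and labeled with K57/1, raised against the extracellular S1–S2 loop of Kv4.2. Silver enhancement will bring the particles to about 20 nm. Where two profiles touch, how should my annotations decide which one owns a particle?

Detection shouldn't be difficult, with each particle some twenty pixels across.

Ownership is harder, because any rule will contain an assumption about which side of its membrane a label sits on. An immunogen tells me what a probe was made against, but doesn't establish where signal appears after processing. If the two disagree, a rule built on the immunogen errs in the same direction in every image.

Here I'd be tempted to give particles in the cleft to the nearest membrane and mark those inside a profile as background. The software would then learn to discard most of the real signal, and call positive dendrites negative.

That's because K57/1 specifically labels the cytoplasmic side in aldehyde-fixed rodent amygdala, despite its immunogen. The evidence is qualitative and the cause unknown, but gold, peroxidase and replica labeling agree, so I can't blame grain size.

I'll start with a pilot, scoring both sides of cleanly cross-sectioned membranes, alongside a Kv4.2 C-terminal antibody. I'll also request identically processed wild-type and knockout mouse sections. If the inner labeling matches the second antibody and vanishes in the knockout, my rule will assign each membrane-associated particle to the profile whose cytoplasmic edge it lines, with particles in the cleft marked as ambiguous.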